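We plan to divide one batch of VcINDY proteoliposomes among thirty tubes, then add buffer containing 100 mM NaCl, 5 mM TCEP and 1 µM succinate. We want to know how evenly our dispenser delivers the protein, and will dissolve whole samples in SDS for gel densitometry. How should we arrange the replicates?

One additive dwarfs your substrate, and sheer abundance can make weak interactions important. Concentrated albumin, for example, can boost binding signals in flow cytometry and mimic better affinity. In your mixture, the bulky tricarboxylate TCEP is at a level that stops VcINDY transport, probably by binding it, so an uptake assay would make full tubes look empty.

To mislead you, however, that effect needs a readout that depends on function. You are denaturing everything and measuring protein amount, and an inhibited transporter gives the same band as a working one. Keep your buffer. Take three tubes each from the start, middle and end of dispensing, run duplicate lanes within the stain's linear range, and compare variation between tubes with that between lanes.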